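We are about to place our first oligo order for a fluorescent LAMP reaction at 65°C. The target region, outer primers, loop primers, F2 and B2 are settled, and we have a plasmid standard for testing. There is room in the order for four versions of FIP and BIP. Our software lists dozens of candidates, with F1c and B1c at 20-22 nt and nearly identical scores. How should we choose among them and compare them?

Use one good candidate as the parent of four progressively shorter pairs. Near-identical designs explore very little, whereas F1c and B1c segments of 12-17 nt often give earlier positives or less background.

At the design stage, delete 5′ bases from both segments in step, since altering just one may leave more background. Target about 17 nt at 57°C, 15-16 nt at 52°C, 14 nt at 47°C and 12 nt at 40°C. Those are nearest-neighbor melting temperatures for the isolated segments, and calculators disagree by several degrees. Keep the lowest pair, because some assays become clean only there. Inspect each full primer strictly for dimers.

At the bench, give every pair replicate plasmid reactions and blanks for 90 minutes. Performance changes irregularly with length, so skip none. Classify the worst blank as minimal, weak at endpoint, amplifying after 45 minutes or amplifying sooner. Advance the fastest pair in the cleanest class, or relocate the assay if nothing is clean.

Your enzyme and mix may shift these provisional ranges. Finish with around 20 negatives and a dilution series in real samples.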